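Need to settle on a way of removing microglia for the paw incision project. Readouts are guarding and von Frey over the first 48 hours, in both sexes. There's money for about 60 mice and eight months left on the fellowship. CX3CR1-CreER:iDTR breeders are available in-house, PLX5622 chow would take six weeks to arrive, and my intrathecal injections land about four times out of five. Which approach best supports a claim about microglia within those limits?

Use CX3CR1-CreER:iDTR and set up matings now. Resting after tamoxifen largely spares the monocytes entering the wound, whereas PLX5622 also affects peripheral macrophages. Intrathecal saporin adds missed injections and local inflammation.

- Allow four to five months to reach testing. Use 10 ablated mice and 10 Cre-negative littermates per sex, all given both drugs, leaving 20 for a pilot and Cre-positive saline controls.
- Give four alternate-day intraperitoneal tamoxifen doses of 150 mg/kg, wait four weeks, then give two 50 µg/kg diphtheria toxin doses, 48 hours apart.
- Recheck baselines, weight and locomotion, since sickness mimics analgesia. Incise three days after the last dose, when dorsal root ganglion macrophages, which also die and can promote pain, should have recovered. Confirm this in the pilot.
- At 48 hours, count Iba1 cells in cord, ganglia and paw. Microglia may be returning by then, so a claim about later readouts needs a second method, such as saporin.

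If litters look short by month two, order PLX5622 (1,200 ppm, two weeks) and claim only CSF1R-dependent cells.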